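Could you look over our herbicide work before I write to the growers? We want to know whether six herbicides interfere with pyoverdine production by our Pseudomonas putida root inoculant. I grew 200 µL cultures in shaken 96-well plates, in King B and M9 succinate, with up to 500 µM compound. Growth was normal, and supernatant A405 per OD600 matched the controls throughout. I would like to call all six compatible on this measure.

Both of your media were tested in 200 µL wells, so their agreement says nothing about the vessel. Pyoverdine output depends partly on oxygen. If the wells already hold your controls down, a herbicide that would cut production by a quarter or much more could look harmless. The evidence for this is narrow and may not carry over to P. putida, so check directly.

Put 5 mL of M9 succinate in 50 mL Erlenmeyer flasks and shake at about 180 rpm. Include all six herbicides at 500 µM, since flat data give you no way to shortlist. Run a plate alongside with the same inoculum, medium, solvent and temperature. Each format needs its own solvent controls and at least three biological replicates, harvested at a comparable growth phase.

Subtract herbicide-only blanks from supernatant A405, divide by OD600, and calculate the treated-to-control ratio with a confidence interval for each format. If both intervals rule out a change that matters, report that and name the conditions. If the formats disagree, report both and run a dose series in the one that responds.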